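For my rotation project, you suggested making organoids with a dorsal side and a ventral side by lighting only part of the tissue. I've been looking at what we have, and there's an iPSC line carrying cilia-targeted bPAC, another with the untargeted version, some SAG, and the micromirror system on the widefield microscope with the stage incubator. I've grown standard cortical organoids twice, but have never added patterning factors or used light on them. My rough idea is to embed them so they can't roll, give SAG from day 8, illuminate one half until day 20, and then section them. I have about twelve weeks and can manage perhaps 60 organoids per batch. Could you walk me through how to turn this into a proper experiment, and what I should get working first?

First show that uniform light blocks SAG's ventralizing effect. The lit half should then become dorsal, because bPAC suppresses Hedgehog signaling.

- In weeks 1 to 3, test 100, 300 and 1,000 nM SAG from day 8, choosing the lowest that gives strong NKX2.1. Meanwhile, rehearse embedding and overnight stage culture.
- In weeks 4 to 6, compare both lines and parental cells, lit and dark, ten organoids each. Try 470 nm at 0.5 mW/cm², 100 ms every two minutes, checking viability and GLI1 at 48 hours before raising the dose. Use lit parental cells as your negative control, since twelve days of light may dorsalize the untargeted line too.
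- In weeks 7 to 12, half-illuminate a few ciliary organoids in two runs, alongside dark and fully lit controls, staining for PAX6 and NKX2.1.

Book the microscope now, handle cultures under red light, and mark the lit side before sectioning. If scattering blurs the boundary, lower the intensity or use flat cultures.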